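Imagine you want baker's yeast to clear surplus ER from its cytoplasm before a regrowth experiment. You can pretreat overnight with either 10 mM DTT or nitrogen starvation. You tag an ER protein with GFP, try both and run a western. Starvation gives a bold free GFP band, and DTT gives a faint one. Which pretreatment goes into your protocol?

You can't choose yet. That band needs vacuolar proteases, and DTT can shut them down, so your apparent loser might have moved more ER. Look at where the GFP is, because it glows even uncut. Mark the vacuole lumen, image at matched times, remove background, and take vacuolar over whole-cell fluorescence, minus the untreated value. Pick the larger increase. That ratio is unvalidated and pH-sensitive, so confirm by electron microscopy. And don't count autophagosomes here. In budding yeast, DTT sends ER whorls straight into the vacuole without them.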